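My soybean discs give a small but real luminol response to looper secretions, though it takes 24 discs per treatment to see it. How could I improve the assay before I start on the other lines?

I'd first replace luminol with L-012, which usually gives much more light. Start at 20 to 100 µM with 20 µg/mL HRP in a white plate, integrate for one second per well, and read for an hour starting immediately. Judge it by separation from the water controls, because background rises too.

Then titrate the secretions at 1:10, 1:30, 1:100 and 1:300. They may quench the reaction across that whole range. Spiking 5 µM H2O2 into mix with and without secretions will show this. If the light drops, try removing small quenchers by dialyzing overnight against cold water (3.5 kDa cutoff). Apply the retained fraction at about 1:100 and follow the pilot for several hours. This may not suit looper secretions and can lose small elicitors, so repeat the spike and compare disc responses with crude material before committing. Freeze enough aliquots from one pool for the whole screen.

To reduce scatter, use the same trifoliate position on plants of equal age, avoid large veins, and float 4 mm discs overnight. Soybean's hairs trap air, so check that the discs wet properly. Halving them before the overnight rest can help by exposing more cut edge. Pair treated and control discs from each leaf.

For the screen, try four discs per treatment from each of six plants, trimming the disc number if the pilot allows. Analyse integrated counts with plant as the replicate. Put your current line on every plate, and give each line 100 nM flg22 to distinguish a generally weak burst from a weak response to loopers.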